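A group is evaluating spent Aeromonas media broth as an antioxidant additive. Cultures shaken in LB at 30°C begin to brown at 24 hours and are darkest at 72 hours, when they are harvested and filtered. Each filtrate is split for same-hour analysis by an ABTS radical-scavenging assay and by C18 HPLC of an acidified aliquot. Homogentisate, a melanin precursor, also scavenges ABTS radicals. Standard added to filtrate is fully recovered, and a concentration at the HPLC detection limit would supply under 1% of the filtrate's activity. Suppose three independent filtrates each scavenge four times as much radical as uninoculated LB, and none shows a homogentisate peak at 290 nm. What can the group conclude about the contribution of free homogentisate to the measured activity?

The filtrates scavenge four times as much radical as LB, and ABTS responds to almost any sufficiently good electron or hydrogen donor. Pigment, soluble oligomers, thiols and peptides could all contribute. The question about free homogentisate therefore rests on the HPLC, and on whether a real peak could have been hidden or lost.

Homogentisate oxidises readily, so it might disappear between the two measurements. However, both use the same filtrate within the same hour, and acidification slows that oxidation. Acid could also precipitate pigment and carry the compound down with it, or the broth could obscure its absorbance at 290 nm. Full recovery of standard added to the filtrate argues directly against all of these losses.

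An absent peak could still mislead if the method were too insensitive to see an active concentration. That has been addressed, because a concentration at the detection limit would supply under 1% of the activity. Since LB accounts for about a quarter of the total, the same limit is below roughly 1.3% of the increase over LB. An unrelated compound eluting at the same time would tend to create a peak, and none was seen.

Homogentisate may well have been abundant earlier, and its absence at 72 hours fits conversion into pigment as the cultures darken. That does not affect the harvested material. Units built into a polymer are no longer free homogentisate, and a trace recycling other reductants enough to explain this activity is too speculative to outweigh the measurements.

The group can conclude that free homogentisate contributes under about 1% of the measured ABTS activity in these 72-hour filtrates, so other components account for essentially all of it. I am confident in that reading, given three independent cultures, and see no need for another control. The wording should leave those components unidentified, since melanin is a plausible source but has not been shown to be responsible.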